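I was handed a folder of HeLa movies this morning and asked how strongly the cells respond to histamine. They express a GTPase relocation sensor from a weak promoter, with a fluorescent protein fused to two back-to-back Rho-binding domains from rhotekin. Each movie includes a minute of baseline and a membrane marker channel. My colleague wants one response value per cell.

Does the repeat matter here? Two directly joined WASp CRIB domains put a Cdc42 sensor on the membrane before stimulation, which would make me switch to a sandwich or a dimeric tag. These domains come from rhotekin, however, and repeating that domain is a working way to strengthen a Rho sensor. I have no reason to rebuild it.

I will subtract background, calculate cytosolic depletion as 100 × (1 − after/before) for each cell, and confirm that the membrane-to-cytosol ratio rises while the marker shows a stable cell shape.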